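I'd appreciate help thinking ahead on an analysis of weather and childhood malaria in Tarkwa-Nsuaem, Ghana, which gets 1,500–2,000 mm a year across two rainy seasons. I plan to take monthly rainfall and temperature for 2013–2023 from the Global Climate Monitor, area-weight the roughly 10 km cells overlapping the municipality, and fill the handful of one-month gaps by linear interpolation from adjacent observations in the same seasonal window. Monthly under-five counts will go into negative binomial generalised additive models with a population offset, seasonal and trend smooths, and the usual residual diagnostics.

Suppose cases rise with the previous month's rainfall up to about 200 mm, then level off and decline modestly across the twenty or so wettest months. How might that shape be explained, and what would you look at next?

The natural reading is that rain creates Anopheles breeding sites until habitat stops being limiting, after which heavier rain flushes larvae from pools and channels. A one-month lag broadly fits mosquito development and parasite incubation, though some of the effect should extend into the second month. Very wet weather could also reduce clinic attendance.

Could the filled gaps create the bend? Interpolation can miss a month's rainfall badly, but only a handful of 132 months are involved. An interpolated value also lies between its neighbours, so it will seldom land among the wettest months. A downturn supported by about twenty observations would therefore rest almost entirely on unfilled data, and a few misplaced points would mainly blur the curve slightly.

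Next, I would examine the confidence interval for the slope above 200 mm to distinguish a decline from a plateau, and fit lags of zero to three months with temperature included. See whether the shape appears in both rainy seasons. If daily rainfall is available, flushing predicts fewer cases after intense downpours than after the same total spread evenly. Poor access instead predicts a dip in non-malaria visits during the wet month itself.

The ecological reading holds as the leading explanation: malaria rises with rainfall until breeding habitat saturates at around 200 mm, with larval washout plausibly accounting for the modest decline beyond it.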